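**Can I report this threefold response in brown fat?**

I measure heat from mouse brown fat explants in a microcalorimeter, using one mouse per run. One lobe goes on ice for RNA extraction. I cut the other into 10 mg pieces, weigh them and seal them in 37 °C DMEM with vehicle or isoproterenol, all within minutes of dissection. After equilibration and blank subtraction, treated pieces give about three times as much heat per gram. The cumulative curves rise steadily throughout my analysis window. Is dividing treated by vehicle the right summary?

**Best answer**

Yes, go ahead with the ordinary ratio.

The time to question such a ratio is when the measured explants have waited for hours on ice. Brown fat stored that way, even in mitochondrial preservation buffer, can lose about half its basal heat output despite rewarming. It still reaches much the same output with isoproterenol, so the smaller denominator exaggerates the response. That is why explants facing a wait of up to six hours belong in nutrient-containing DMEM at 37 °C.

Your measured pieces went into warm medium and were sealed within minutes. The only chilled lobe went for RNA. Your baseline therefore already comes from fresh tissue, and you need no storage control or change of protocol.

For each mouse, divide the mean blank-corrected heat per gram of the treated pieces by that of the vehicle pieces, using the same window. Summarize those ratios across mice with a confidence interval. Show the absolute basal and stimulated values alongside them, and report the roughly threefold response as you measured it.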